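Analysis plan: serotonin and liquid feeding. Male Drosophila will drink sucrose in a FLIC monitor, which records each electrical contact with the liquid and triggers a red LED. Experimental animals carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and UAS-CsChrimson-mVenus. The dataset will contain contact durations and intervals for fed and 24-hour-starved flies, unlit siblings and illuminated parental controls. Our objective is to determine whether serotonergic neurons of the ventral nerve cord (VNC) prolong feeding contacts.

The conventional analysis would compare lit flies with controls and assign any difference to the VNC. However, this genotype can retain expression in a few brain neurons of the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters, whichever instrument records the behavior. The SEL cells may be sugar-responsive, although only their position suggests it.

The following rules therefore apply.

1. Before interpreting behavior, we will count SEL and PLP cells positive for both mVenus and serotonin in several experimental flies.
2. Within each hunger state, durations and intervals will be analyzed separately. Roughly normal data will receive Cohen's d, the mean difference divided by the pooled standard deviation. Other data will receive Cliff's delta, P(test > control) − P(test < control).
3. Unless staining excludes the brain cells, any effect, however large, will be attributed to the combined VNC, SEL and PLP population.
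4. A VNC claim will require that the effect persist in animals whose brains are confirmed to lack the effector.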